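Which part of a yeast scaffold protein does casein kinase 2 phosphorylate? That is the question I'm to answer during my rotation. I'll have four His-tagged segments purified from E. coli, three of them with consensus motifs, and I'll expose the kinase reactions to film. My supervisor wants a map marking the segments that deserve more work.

I shouldn't cross off a blank segment just because its neighbor is bright. With Aurora B, one kinesin fragment stays unlabeled although a piece of it labels well. Whether that extends to my kinase is unknown, so I'll check. I'll shorten each blank segment around its motifs and assay both lengths together, equally loaded, with a known substrate and dead-kinase, tag-only and substrate-free controls. Two blanks in a working assay will only lower its priority. If either length labels, I'll mark the segment as a candidate awaiting confirmation in native scaffold.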